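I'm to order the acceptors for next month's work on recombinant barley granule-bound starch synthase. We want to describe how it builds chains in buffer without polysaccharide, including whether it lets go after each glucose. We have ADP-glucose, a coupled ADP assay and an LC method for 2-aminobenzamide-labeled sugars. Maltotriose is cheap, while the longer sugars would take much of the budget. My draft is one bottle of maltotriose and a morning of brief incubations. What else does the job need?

A morning's result would have me calling the enzyme distributive when I had only seen it handle short chains. It looks that way through six glucoses (DP6), but DP7 accumulates, activity nearly triples at DP8, and a shallow tail reaches about DP20.

So my main need is time. Maltotriose alone reveals the change if I follow it past DP7. I'll sample for up to 24 hours, using 5 mM acceptor, 7.5 mM ADP-glucose and 1 mg/mL enzyme, and drop late samples in which sugars shorter than the acceptor are rising.

Small amounts of DP4 through DP8 will give me relative initial rates, k. I'll predict concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), vary the unmeasured rates, and compare profiles at matching glucose incorporation.

The tail might come from retained chains or from released ones that react very quickly. That calls for extra DP8, sampled within minutes at several low conversions. After subtracting starting impurities, I'll claim support for processivity only if the share of products with multiple additions extrapolates clearly above zero at zero conversion.

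I'll order plenty of maltotriose, a little DP4 through DP7, and enough DP8 for both jobs.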